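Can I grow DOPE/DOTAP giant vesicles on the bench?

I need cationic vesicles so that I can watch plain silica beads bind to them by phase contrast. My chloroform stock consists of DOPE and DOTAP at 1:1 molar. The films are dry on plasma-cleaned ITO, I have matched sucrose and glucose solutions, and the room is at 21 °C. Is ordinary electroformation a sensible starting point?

Yes, go ahead at room temperature. Swelling requires fluid bilayers that can separate, and your composition should provide them.

This lipid pair becomes troublesome when it also carries around 5 mol% of an aromatic dye. The dye encourages connections between neighboring bilayers at room temperature, which is the likely reason those films need swelling near 3 °C. Your stock contains just the two lipids, and you are imaging by phase contrast. Unlabeled equimolar DOPE/DOTAP remains lamellar from 4 to 60 °C, so that reason for chilling does not apply.

Assemble the chamber, fill it with sucrose and run your normal AC program. Charged films can need some tuning, so raise the amplitude gradually between runs if growth is poor, watching size as well as number. Treat the viewing glass with 1 mg/mL avidin for 10 minutes and rinse it to limit sticking. Transfer the sample into your glucose solution and allow 30 minutes for settling. A lamellar phase does not guarantee a good yield, so inspect the bottom before adding beads.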